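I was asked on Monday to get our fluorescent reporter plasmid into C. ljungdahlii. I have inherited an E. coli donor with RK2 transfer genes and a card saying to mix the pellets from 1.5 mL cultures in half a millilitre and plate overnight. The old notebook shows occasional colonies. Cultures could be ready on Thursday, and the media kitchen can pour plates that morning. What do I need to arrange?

I need those plates today, since wet agar gives fewer transconjugants. They can sit unsealed, upside down, at 37 °C until Wednesday, then deoxygenate in the chamber. With only a few successes per million recipients, I also need about 40 mL of each culture, concentrated together to around 100 µL. I'll spread that and leave it unbagged to dry right down overnight, anaerobically, which probably keeps the cells touching. The benefit hasn't been widely tested, so I'll include matched fresh plates and compare transconjugants per recipient.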